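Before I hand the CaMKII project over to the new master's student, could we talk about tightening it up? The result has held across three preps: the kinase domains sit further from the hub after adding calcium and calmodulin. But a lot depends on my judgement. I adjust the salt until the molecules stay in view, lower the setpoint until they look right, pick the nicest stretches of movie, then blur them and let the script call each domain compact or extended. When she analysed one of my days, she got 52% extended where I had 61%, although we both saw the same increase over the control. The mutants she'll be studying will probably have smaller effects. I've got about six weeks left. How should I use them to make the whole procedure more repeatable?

I'd spend most of the time on the analysis. Your result looks sound, but the nine-point gap arose from the same movies, most likely through choosing different stretches.

In week one, both run the script on identical stretches. If you agree, selection is responsible; otherwise, compare flattening and blur. In week two, write inclusion rules that ignore conformation, such as an intact hub, no touching neighbours and at least 50 trackable frames, and analyse everything that passes. Fix the blur in nanometres and have someone disguise the filenames. Report mean hub-to-domain distance per molecule too, because a cutoff can magnify small differences.

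Use week three to settle on one buffer and force range, since both can shift the domains. Start around 1 to 2 nm free amplitude and a setpoint near 90%, and write down when to abandon a tip or sample.

In weeks four and five, let her run the protocol alone on at least three days, with both of you analysing blind. Include subsaturating calmodulin to mimic a weak mutant. The variation between days will tell her how many repeats she needs.

Keep week six for revisions and a practice dataset with accepted and rejected examples. If a steady offset remains between you, she can still compare each mutant with her own same-day wild type.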